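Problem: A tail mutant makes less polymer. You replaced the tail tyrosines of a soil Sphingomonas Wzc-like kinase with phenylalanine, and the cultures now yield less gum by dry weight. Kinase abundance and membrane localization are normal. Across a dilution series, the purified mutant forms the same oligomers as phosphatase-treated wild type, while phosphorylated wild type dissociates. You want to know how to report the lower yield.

Read the mutant as an unphosphorylated mimic. Phenylalanine misleads when a tail tyrosine's hydroxyl helps hold subunits together, because losing it can loosen the oligomer just as phosphorylation does. The direction must then come from an inactive kinase, a phosphatase mutant and their combination, all with intact tails. Here, the mutant assembles like the dephosphorylated protein even on dilution, so the substitution has not broken the oligomer. Compare replicate yields with the parent as usual, and report that the decrease supports a positive role for tail phosphorylation in gum production.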